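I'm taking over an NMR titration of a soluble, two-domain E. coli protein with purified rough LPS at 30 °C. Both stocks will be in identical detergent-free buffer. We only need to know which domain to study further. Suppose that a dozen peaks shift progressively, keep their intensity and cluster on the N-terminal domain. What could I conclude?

Buffer changes can mimic binding, but identical buffers remove that explanation.

I do notice that this is a poorly soluble ligand, so the protein may see much less than I add. That lowers occupancy and can conceal binding altogether. It's the reason to start such mapping with smooth LPS, which has an O-antigen to disperse it, and to distrust a blank obtained with rough.

Here, though, I'm supposing a positive. Much of the LPS might well be inaccessible, but that would shrink the shifts without creating a patch or moving it to another domain. Nor am I after an affinity.

I could therefore read the map normally, as evidence for an LPS-binding region on the N-terminal domain, and pursue that domain without repeating the titration with smooth LPS.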